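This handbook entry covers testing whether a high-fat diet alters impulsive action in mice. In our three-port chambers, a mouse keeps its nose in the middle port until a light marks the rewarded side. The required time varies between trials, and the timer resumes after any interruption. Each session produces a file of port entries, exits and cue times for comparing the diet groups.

1. Count quick pre-cue exits and returns with no side visit. These cancelled responses are usually several times commoner than completed ones.
2. Count early side entries separately. Used alone, they can miss a diet effect.
3. Divide both counts by trials, keeping repeated events, because mice perform different numbers of trials.
4. Compare diets within predefined short and long holds, because easy trials dilute differences.
5. Report both as main outcomes, since neither is guaranteed to be more sensitive. The evidence comes from rats, so confirm mouse withdrawals on video.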